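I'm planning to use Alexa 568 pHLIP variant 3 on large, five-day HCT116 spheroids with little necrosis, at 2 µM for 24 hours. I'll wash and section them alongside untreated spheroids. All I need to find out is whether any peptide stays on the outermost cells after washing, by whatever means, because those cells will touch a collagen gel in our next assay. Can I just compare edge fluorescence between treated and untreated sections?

Yes, that comparison answers your question. Rim fluorescence misleads people when they interpret it as acidity, since the rim labels nonspecifically while the much brighter core requires the pH-responsive peptide. You are asking only whether peptide remains on the outer cells, and nonspecific binding counts toward that just as well as insertion does.

Image treated and untreated sections at the same gain and exposure, and measure the outermost cell layer. If it is brighter than the untreated background, conclude that peptide stays on those cells after washing.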